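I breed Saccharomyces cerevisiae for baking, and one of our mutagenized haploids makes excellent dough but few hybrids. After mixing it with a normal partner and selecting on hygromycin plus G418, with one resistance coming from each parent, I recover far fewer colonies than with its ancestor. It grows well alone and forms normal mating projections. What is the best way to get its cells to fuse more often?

First find out whether they already fuse. Budding yeast merges its nuclei promptly, so failed karyogamy can cost you hybrid colonies after successful cell fusion, sometimes despite a normal partner.

Label one parent's cytoplasm fluorescently and score transfer in about 100 mating pairs. Divide the fused fraction by the ancestor's to get F. Likewise, normalize double-resistant colonies per total colony to get R. Work on cell fusion if F is low. If only R is low, inspect zygotes for unfused nuclei. Assuming equal pairing, R/F approximates their relative success at founding colonies.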